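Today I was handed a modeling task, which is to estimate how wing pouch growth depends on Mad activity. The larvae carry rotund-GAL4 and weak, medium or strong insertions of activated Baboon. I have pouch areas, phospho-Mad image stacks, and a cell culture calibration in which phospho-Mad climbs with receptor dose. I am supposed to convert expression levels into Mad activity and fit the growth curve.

That calibration could reverse my axis, because it omits the disc's existing BMP signal. I need total phospho-Mad = endogenous signal remaining + direct Baboon output, with each term depending on dose. Strong expression may shrink the first by depriving Thickveins of Punt, while dSmad2 holds down the second. I'll measure activity from the stacks against driver-only controls. I'll also request Punt co-expression and Punt-only discs. Recovery would suggest titration, though Punt might merely boost Baboon. Even then, I can't credit growth changes solely to Mad, since dSmad2 is activated too.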